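Dear student,

Gene disruption in malaria parasites is meant to reveal which genes they cannot live without. If no mutant grows, the gene looks essential. Yet the technique sometimes fails on dispensable genes, and repeating it preserves any fault in the construct. Where most genes are dispensable, those failures can outnumber real requirements.

Any search for exceptions can be dominated in this way by mishaps among the majority. Now consider your plan.

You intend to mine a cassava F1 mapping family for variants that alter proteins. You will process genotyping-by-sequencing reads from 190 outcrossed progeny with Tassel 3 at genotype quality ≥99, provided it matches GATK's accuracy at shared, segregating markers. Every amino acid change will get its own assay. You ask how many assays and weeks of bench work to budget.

You too are collecting exceptions from a mostly unremarkable crowd, where occasional slips add up. Monomorphic sites correspond to the dispensable genes, and false heterozygotes to failed disruptions. Your budget would cover many variants that don't exist. Unlike the parasitologist, though, you need no new experiment to spot most of them, since a real parental allele should reach about half the progeny or more.

Although the evidence is limited, Tassel 3 at your threshold can generate about thirty times the spurious SNPs of GATK at ≥20. Your accuracy test skips the monomorphic sites where they arise.

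Before ordering, divide each caller's entire output into Mendelian classes, cutting observed heterozygosity at 0.2 and 0.8, and dividing the middle group at minor allele frequency 0.37. Tally impossible genotypes separately for each class. Below 0.2, that means every call with the minor allele. Try several quality thresholds, and choose the caller by its errors at equal numbers of mappable calls. Then discard the lowest class and budget from what remains.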